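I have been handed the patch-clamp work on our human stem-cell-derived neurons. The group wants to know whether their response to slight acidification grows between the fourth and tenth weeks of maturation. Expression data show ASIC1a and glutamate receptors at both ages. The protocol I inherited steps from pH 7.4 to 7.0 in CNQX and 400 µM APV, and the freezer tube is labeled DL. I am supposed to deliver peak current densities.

First I must replace that tube with pure D-AP5, at 50 µM in every solution. The L half of the racemate directly potentiates ASIC1a near pH 7.0, as glutamate, aspartate, NMDA and AMPA do. I would be reporting drug-enhanced currents, and I cannot assume equal enhancement at both ages. Nor can I assume that dilution would cure it.

I will pair D-AP5 with 10 µM NBQX, since CNQX would need its own test. After adding drugs, I will match pH within 0.02 units, because a 0.1-unit error can imitate the entire effect. I will leave more than a minute between steps and verify that ASIC blockade removes the response.

The evidence is limited to mouse neurons and transfected cells, so I should compare the separate isomers in ours. That check belongs at pH 7.0, since a saturated peak at 6.0 would hide potentiation.

If we later move to oxygen-glucose deprivation, I will include ASIC-inhibited wells. Even blockers that leave the channel alone can raise extracellular glutamate there and increase ASIC-dependent death.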